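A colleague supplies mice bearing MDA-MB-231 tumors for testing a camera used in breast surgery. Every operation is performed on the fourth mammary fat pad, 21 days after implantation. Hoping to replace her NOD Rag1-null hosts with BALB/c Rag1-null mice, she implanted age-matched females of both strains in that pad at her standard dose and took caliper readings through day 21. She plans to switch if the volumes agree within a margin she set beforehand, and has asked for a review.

Estimate the day 21 volume ratio between strains and compare its confidence interval with her margin. Calculate each volume as length × width²/2, take natural logs, and find the difference between strain means with its interval. Exponentiate these values to obtain the ratio and its limits. She can switch on grounds of size if the whole interval lies within the margin. An interval that straddles the margin leaves the matter open, even if the difference is not significant.

A reviewer might consider requesting flank implants too. With this line, strains that look alike in the fat pad can differ under the skin, so a second site would be needed if she were claiming that background matters little, or recommending hosts for flank work. However, every tumor she supplies will be used in the fat pad on day 21, exactly where and when she measured. A difference confined to the flank could not affect those operations.

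Her design is sound. She should proceed and record the site, dose and day alongside her conclusion.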